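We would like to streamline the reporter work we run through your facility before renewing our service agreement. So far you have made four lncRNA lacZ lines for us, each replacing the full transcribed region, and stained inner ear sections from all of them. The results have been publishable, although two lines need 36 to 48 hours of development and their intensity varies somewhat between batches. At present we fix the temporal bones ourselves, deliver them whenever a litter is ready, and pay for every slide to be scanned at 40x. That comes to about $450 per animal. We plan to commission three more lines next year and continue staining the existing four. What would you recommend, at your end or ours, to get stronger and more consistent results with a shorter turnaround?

I'd standardize fixation first, as it is the likeliest source of variation. We could supply one protocol and fresh 0.2% glutaraldehyde, flushed through the opened cochlea, with fixed times for cold fixation and EDTA decalcification.

Then cryoprotect, freeze and deliver for prebooked monthly runs, each including positive and wild-type controls. Scanning selected slides at 20x, reserving 40x for figures, should cut both cost and turnaround.

Development for 36 to 48 hours is normal for weak lncRNA reporters, but we could trial Salmon-gal with tetrazolium against X-gal on paired ears. It is usually faster, although background needs watching.

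Your four lines need no redesign. For the new lines, consider replacing from exon 2 onward with lacZ and a polyA signal and removing the selection cassette. That is a precaution, since exon 1 and intron 1 may hold elements the reporter needs. Full replacement remains better when you need a definite null.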